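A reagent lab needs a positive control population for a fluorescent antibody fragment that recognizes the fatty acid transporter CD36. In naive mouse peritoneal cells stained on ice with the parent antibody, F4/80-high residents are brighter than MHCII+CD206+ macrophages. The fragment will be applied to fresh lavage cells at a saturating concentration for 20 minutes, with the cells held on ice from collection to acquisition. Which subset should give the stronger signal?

The fragment meets the cells on ice, just as the parent antibody did. To see why that settles the choice, write a cell's total CD36 as T = S + I, where S is on the surface and I is inside. Intact, chilled cells expose only S, so the antibody gives F = aS + B, where a is signal per receptor and B is background.

Trouble arises when F is used to predict fatty acid uptake at 37 °C. MHCII-high macrophages increase S within 20 minutes of warming, and the MHCII+CD206+ subset takes up more BODIPY C16 despite its lower F.

Here nothing is warmed, membrane traffic is largely arrested, and the outcome is binding. The fragment sees the same epitope on the same pool, giving a specific signal P = bS, where b is its own signal per receptor. Substitution gives P = (b/a)(F − B). The constant is shared by both subsets, so their order is preserved.

Subtract each subset's background and rank by the existing stain. Provided the residents remain brighter, use them as the positive control.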